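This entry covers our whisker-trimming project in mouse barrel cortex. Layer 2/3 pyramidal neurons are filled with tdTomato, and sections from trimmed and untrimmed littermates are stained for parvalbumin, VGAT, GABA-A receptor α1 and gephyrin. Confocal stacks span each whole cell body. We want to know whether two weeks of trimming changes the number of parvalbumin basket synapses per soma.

1. Hide gephyrin while selecting contacts. About 20–35% of somatic inhibitory synapses lack detectable signal, so requiring it undercounts and favours large boutons.
2. Mark every touching parvalbumin-positive, VGAT-positive bouton, since small ones matter too.
3. Accept those with α1 between bouton and soma, because touching alone admits bystanders.
4. Score gephyrin afterwards and report its fraction separately, so scaffold changes cannot pass for synapse loss.
5. Check some gephyrin-negative contacts by electron microscopy, because this confocal rule needs validation and findings vary between labs.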